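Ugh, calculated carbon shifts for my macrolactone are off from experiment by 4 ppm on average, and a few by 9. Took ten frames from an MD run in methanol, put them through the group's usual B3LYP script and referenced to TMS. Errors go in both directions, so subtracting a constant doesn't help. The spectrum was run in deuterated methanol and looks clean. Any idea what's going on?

My best bet is the geometries, if the script runs NMR directly on the MD frames. Carbon shifts are very sensitive to bond lengths, so thermal distortion and force field bias can give errors of several ppm either way. Check whether the script optimises first. If it doesn't, optimise two or three frames at B3LYP-D3(BJ)/6-31G(d) with PCM methanol and see whether the errors shrink.

Next is the referencing. B3LYP errors differ between sp2 and sp3 carbons, which no constant can fix. Plot your existing calculated shifts against experiment, fit a line, then subtract the intercept and divide by the slope. Do this first, since it takes minutes. Errors that track the shift or carbon type point to the method, while large scatter between frames points to geometry or sampling.

The third candidate is the conformer mix, since macrocycles interconvert slowly and ten frames may all share one ring shape. Suspect this if the errors remaining after optimisation cluster along one stretch of the ring.

For the rerun, I'd search with CREST, keep conformers within about 5 kcal/mol, and optimise them as above with frequencies. Remove duplicates, refine the energies with a triple zeta basis, and calculate GIAO shieldings for those within 3 kcal/mol at mPW1PW91/6-311+G(2d,p) with PCM methanol. Then Boltzmann average and scale. A mean error around 2 ppm or less, with little beyond 5, is realistic. Continuum solvent tends to overfavour internal hydrogen bonds, so check the leading conformers against your proton couplings and NOEs.

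If a few carbons still stand out, recheck their assignments by HSQC and HMBC, along with the atom numbering. For a stubborn carbonyl, try one or two explicit methanols. Persistent outliers around a stereocentre would make me calculate the alternative diastereomers and compare them with DP4+, using its prescribed level of theory.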